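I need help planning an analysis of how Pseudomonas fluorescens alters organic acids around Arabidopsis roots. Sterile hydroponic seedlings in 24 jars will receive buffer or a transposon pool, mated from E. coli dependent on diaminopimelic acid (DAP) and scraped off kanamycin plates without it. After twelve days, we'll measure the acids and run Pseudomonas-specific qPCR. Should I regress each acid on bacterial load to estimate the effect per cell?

That regression treats the counted organism as the only active one, although another was present when the inoculum was built. If a single safeguard stands between a helper and a sterile habitat, occasional survivors may settle there. Their effects then get absorbed into the estimate for whichever species was measured.

Your donor carries the transposon's kanamycin resistance, leaving DAP starvation as that safeguard. If it consumed root acids, you would overestimate their removal by Pseudomonas, and if it released acetate, you might infer secretion that Pseudomonas never performs. More jars would not remove the bias.

Such donors can outlive selection and appear in germ-free mice, perhaps through cross-feeding or loss of auxotrophy. Whether yours persists on roots needs checking, and Pseudomonas qPCR cannot tell you. Plate the final inoculum with and without DAP under conditions that exclude the recipient. Air won't do that here, so try 42 °C, first confirming that your donor grows and your recipient doesn't. Then run E. coli qPCR on every jar's extract, including buffer jars, extraction blanks and a donor-spiked sample, and follow positives with donor markers and culture.

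If both checks are negative, fit your model and give the detection limit. If donor is present, report both loads, and repeat the key comparisons with a verified donor-free pool, even if the acids don't correlate with donor load.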